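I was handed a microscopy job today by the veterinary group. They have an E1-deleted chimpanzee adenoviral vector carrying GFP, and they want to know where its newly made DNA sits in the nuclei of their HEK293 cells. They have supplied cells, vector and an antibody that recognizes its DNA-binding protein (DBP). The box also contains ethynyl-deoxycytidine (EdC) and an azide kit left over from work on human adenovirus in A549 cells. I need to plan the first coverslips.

I can't assume that the kit will transfer between host lines. With human adenovirus, EdC gives essentially background signal in HEK293 and HER911 although replication carries on. I don't know that a chimpanzee vector behaves identically, but the cells are the same, and no staining adjustment will rescue DNA that lacks the analog.

I'll therefore start with 5-vinyl-2′-deoxyuridine (VdU) and keep one EdC coverslip as a check. I must also get acridine orange–6-methyl-tetrazine, since it is intercalation that makes detection fast enough. A standard tetrazine from our freezer would probably leave me with blank images again.

My first pulse will cover 16 to 20 hours after infection, at doses up to 50 µM. Afterward I'll use 3% paraformaldehyde (15 minutes), 25 mM ammonium chloride (10 minutes) and 0.5% Triton X-100 (5 minutes). Far-red DBP staining comes next, followed by freshly diluted probe at 50 µM in PBS (4 hours, 37°C).

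Their GFP will bleed into the acridine channel, so I'll request another reporter or measure GFP on probe-free coverslips. I'll trust only signal that follows DBP and beats infected, probe-stained cells without VdU.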